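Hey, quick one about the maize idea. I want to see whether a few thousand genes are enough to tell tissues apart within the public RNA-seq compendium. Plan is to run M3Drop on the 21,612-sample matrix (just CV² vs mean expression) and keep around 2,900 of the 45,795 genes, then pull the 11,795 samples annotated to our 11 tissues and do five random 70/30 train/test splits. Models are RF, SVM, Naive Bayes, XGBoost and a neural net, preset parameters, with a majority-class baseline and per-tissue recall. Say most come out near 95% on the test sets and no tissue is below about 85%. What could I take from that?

The CV² filter ranks genes by how much more they vary than expected for their mean expression, and it never sees the tissue labels. Running it on the full matrix does mean that test samples help choose the genes, so I considered leakage. That causes serious inflation when features are picked for their association with the labels, especially in small datasets. Here you are estimating means and variances from 21,612 samples, and each test set is about 3,500 of them, or roughly a sixth. Leaving those out would give much the same list, with some swaps near the cutoff. It couldn't plausibly manufacture 95% accuracy.

So you could take the result at face value: about 2,900 genes, roughly 6% of the total, carry enough information to distinguish those 11 tissues within the compendium. Recall of at least 85% for every tissue shows that the score isn't being carried by the largest classes, and agreement among several model types at preset parameters shows that it doesn't depend on one algorithm or careful tuning. It also makes biological sense, since tissue identity is one of the biggest sources of variation in plant expression.

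I'd report the mean and range across the five splits, next to the majority-class baseline and per-tissue recall, and describe it as accuracy on held-out samples from this compendium. For the question you're asking, a few thousand genes would be enough.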